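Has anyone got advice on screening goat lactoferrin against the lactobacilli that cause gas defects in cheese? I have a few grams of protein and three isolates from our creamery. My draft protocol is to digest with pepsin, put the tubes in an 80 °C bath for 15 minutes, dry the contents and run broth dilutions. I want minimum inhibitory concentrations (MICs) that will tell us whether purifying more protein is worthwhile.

The most useful change is to replace the hot bath with a rise in pH. Heating can push a lactoferrin digest's MIC up by something like twenty times, enough to make you abandon useful material. Replicates will not warn you, since all of them pass through the bath. People often assume the step is safe because lactoferricin survives it, but a crude digest may owe its effect to bigger fragments or combinations of peptides. Exactly how heat harms it remains unsettled.

Dissolve the protein at 5% (w/v), adjust to pH 3.0 and add 30 mg of pepsin per gram of protein. After four hours at 37 °C, stir in 1 M NaOH a little at a time until the reading settles at 8.0. The pepsin is now inactive. If you later try trypsin or chymotrypsin, use a suitable inhibitor, as both work at that pH.

Freeze-dry the entire digest and test it before any ultrafiltration, which can leave weak or inactive fractions. Run SDS-PAGE to look for remaining lactoferrin, which is itself antibacterial. Put undigested protein on the plate too, since it may equal or beat the digest, along with an enzyme blank containing the same salt. Calculate doses from the starting protein and keep one endpoint throughout. If you choose at least 50% inhibition, remember that full suppression may take more.

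Support for the twentyfold figure is slim, and goat protein with your isolates may behave differently. To find out, heat half of a digest, stop the rest with alkali, and bring both to the same pH and salt content. Divide the heated MIC by the unheated one. Four or more across separately prepared digests points to a real loss, whereas two could be noise.

Finally, test all three isolates, because susceptibility varies widely, and confirm any activity in cheese, including any heating after addition.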